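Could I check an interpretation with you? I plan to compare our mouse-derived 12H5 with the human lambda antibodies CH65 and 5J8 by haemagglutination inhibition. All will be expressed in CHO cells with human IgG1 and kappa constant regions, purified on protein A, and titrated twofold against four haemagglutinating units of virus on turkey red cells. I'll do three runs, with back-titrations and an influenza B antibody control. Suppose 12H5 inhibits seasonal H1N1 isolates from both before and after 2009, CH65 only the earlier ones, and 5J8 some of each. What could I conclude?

The thing I pause over is that CH65 and 5J8 are naturally lambda antibodies, and you're giving them kappa constant regions. Could that make them look artificially narrow? Specificity comes from the variable domains, which you're keeping. A constant-domain swap can alter expression or stability, but it seldom changes binding much. A badly folded antibody would also be weak across the panel, whereas each of yours inhibits some isolates, and CH65's losses follow the major antigenic change in 2009. So I'd take the patterns as real.

The shared IgG1 format gives all three the same valency, the back-titrations check the virus dose, and the influenza B antibody covers nonspecific inhibition. Compare endpoints in µg/ml from the same top concentration, treating a single twofold step as assay noise.

If the three runs agree, you can conclude that 12H5 has broad haemagglutination-inhibiting activity across your H1N1 panel, spanning both the pre-2009 and pandemic-derived lineages. It covers later isolates that CH65 misses and, if it inhibits every isolate tested, is also broader than 5J8.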